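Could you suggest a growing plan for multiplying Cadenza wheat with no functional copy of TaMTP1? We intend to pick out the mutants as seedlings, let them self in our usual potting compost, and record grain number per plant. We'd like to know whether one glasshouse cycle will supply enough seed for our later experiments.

Compost will give you no grain, because its zinc makes these mutants male- and female-sterile. Soil with half as much also prevents selfed seed. For normal seed set, genotype early, wash the roots, and transplant into equal volumes of sand and perlite. Feed three times weekly until maturity with 0.005 µM ZnSO₄, 5 mM KNO₃, 2 mM NaNO₃, 1.5 mM Ca(NO₃)₂, 1 mM MgSO₄, 0.5 mM KH₂PO₄, 25 µM FeEDTA, 5 µM KCl, 1 µM H₃BO₃, 0.6 µM MnCl₂, 0.2 µM CuCl₂, 0.1 µM Na₂MoO₄ and 2.5 mM MES (pH 5.8). Budget for wild-type grain numbers.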